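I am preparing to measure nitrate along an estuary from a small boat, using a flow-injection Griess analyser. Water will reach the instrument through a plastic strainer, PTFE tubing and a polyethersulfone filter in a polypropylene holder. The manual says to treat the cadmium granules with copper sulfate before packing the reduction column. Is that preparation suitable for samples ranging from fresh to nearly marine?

Yes, follow the manual. Copper depresses Griess nitrate readings when estuarine water passes through a copper filter on its way to the analyser. Everything ahead of your instrument is plastic, so that exposure is absent, and a copperised cadmium column reads normally behind such an intake. Rinse and condition the column, check its reduction efficiency with equal concentrations of nitrate and nitrite, and run your usual blanks and standards. Then carry out the transect with the equipment you have described.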